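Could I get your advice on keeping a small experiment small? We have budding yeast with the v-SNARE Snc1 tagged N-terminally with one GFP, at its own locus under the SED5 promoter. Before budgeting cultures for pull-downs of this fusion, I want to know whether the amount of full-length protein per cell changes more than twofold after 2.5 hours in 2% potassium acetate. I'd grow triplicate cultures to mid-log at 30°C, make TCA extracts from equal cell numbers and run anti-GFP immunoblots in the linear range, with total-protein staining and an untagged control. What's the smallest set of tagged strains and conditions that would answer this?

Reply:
The size of this experiment depends on whether anything could move your band intensity without changing the amount of intact fusion per cell. Acetate without nitrogen starves the cells and may send more Snc1 to the vacuole, where GFP outlasts the protein attached to it. That would mislead a fluorescence measurement, but your blot separates the roughly 40 kDa fusion from free GFP at about 27 kDa. The untagged control will expose any unrelated band at the same position.

The SED5 promoter might also respond to starvation differently from the native one, and the tag might alter turnover. Those possibilities would justify another promoter or a GFP-only strain if you were making a claim about how native Snc1 is regulated. You are budgeting pull-downs of this exact fusion, however, so a change from either cause belongs in your answer, and knowing its origin would not alter the culture volume.

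The remaining question is the denominator. Starving cells can finish dividing, become smaller and lose protein, which makes optical density or equal protein loading an imperfect substitute for cell number. You are already extracting equal numbers of cells. TCA limits degradation after harvest, and the total-protein stain should reveal a recovery failure large enough to resemble a twofold drop. With signals in the linear range, three independent cultures should resolve the substantial change you care about.

I would use your one tagged strain in two conditions, mid-log immediately before the shift and 2.5 hours after transfer to 2% potassium acetate. Sample each of the three cultures at both times, giving six tagged extracts, and run them on one gel beside the untagged control you planned. Compare the full-length band per cell equivalent within each pair, and scale the pull-down cultures by that ratio. I am quite confident this is enough, since even a result close to twofold will tell you about how much to grow. Your design can go ahead as it stands.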